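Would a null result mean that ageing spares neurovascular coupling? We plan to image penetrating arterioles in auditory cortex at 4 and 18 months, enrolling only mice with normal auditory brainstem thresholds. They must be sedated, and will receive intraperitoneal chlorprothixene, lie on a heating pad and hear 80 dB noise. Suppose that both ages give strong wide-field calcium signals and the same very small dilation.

Best answer: Most people would ask whether the old mice are deaf, but your enrolment rule covers that.

My concern is that the vessels are being tested in a drugged animal. If a drug disables the responding tissue, healthy and impaired groups converge, however well the signal driving that tissue survives.

Your young mice ought to dilate clearly. If they don't, equality says little about age, and you might declare coupling preserved when it has declined. The calcium signal offers no protection, because chlorprothixene can leave it almost untouched while nearly abolishing dilation. Findings vary between labs, so treat that as an explanation to test.

Pilot young mice under about 1% isoflurane alone, which delays dilation but preserves or enlarges it. Avoid exceeding roughly 1.5%, where blunting is reported, and choose the peak window from those traces. Require responses well above silent-trial fluctuations, then compare ages at the same dose, matching vessel size and depth. Limit your conclusion to coupling under that anaesthetic.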